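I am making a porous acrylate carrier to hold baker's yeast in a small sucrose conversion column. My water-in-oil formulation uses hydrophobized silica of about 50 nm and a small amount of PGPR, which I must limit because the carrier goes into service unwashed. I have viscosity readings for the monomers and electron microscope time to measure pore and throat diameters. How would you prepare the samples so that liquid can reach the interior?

Droplets covered by particles tend to cure into large, closed pores, and surfactant helps open throats between them. With a limited dose, the moment of addition can decide what your microscope shows. PGPR blended with the silica beforehand may alter its wetting and prevent stable droplets. PGPR supplied once emulsification is complete may leave the walls intact.

Begin with only silica and initiator in your monomer. Weigh PGPR separately, trying 2.5 wt% of monomer, and dissolve it in an equal mass of monomer taken from the recipe. Prepare enough 1% w/v calcium chloride for about 68% of the total volume, in three lots. Shake in lot one, then lot two. Add the PGPR now, immediately before lot three, then shake again and cure. Do the shaking by hand, as centrifugal mixers that handle surfactant emulsions well can fail with particles.

These amounts come from hydroxyapatite foams, and laboratories do not all see the same benefit. Make companion vials with identical PGPR doses added first and last, and compare stability and throat sizes before loading any yeast.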